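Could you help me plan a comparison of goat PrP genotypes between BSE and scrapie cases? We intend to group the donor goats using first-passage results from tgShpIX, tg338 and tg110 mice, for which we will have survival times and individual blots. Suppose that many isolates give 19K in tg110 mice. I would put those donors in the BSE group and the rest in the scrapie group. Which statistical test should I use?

Your grouping depends on tg110 mice, and in bovine PrP mice about three quarters of transmitting classical scrapie isolates give 19K. Your BSE group could therefore consist entirely of scrapie. Switching to tgShpIX bands would not solve this, since experimental goat BSE gives 21K in some of those mice.

Regroup the donors first. For each line, multiply the fraction positive by a score for mean survival: 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day bands, and 0.17 from 600 days. Suspect BSE when tg338 falls about 0.5 or more below both other lines. Confirm it by mostly diglycosylated PrPSc in individual tg110 brains, where scrapie's 19K is much less glycosylated.

That gap comes from experimental goat BSE and may not hold for natural cases. Use it only if your references stay widely separated after shifting mean survivals by their standard errors.

Set aside conflicting or poorly transmitting isolates. If both groups still contain donors, compare genotypes with Fisher's exact test. If only scrapie remains, describe its genotypes and drop the comparison.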